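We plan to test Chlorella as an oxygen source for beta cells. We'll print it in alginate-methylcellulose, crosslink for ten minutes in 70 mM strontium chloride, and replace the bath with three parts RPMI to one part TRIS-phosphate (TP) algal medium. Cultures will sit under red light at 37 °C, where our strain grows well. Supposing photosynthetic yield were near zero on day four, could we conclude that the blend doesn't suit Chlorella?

Your cells would pass directly from a processing bath into a medium designed mostly for another organism. Such an experiment tests the transfer and the medium together. Cells that could live in a medium may fail to survive their introduction to it, and if they take days to die, the medium gets the blame.

Here the transfer is from strontium into the RPMI blend. If that lowers the yield, you could reject a perfectly usable alga, or spend weeks adjusting harmless ingredients.

Printed Scenedesmus can die after exactly this move, despite looking normal at first. Five minutes in TP immediately after crosslinking prevents the loss, whereas a quick rinse helps little. Nobody knows why, so for Chlorella it is only a suspicion, but one you must exclude before drawing your conclusion.

Divide a print run three ways. Send one group straight into the blend, and keep another in TP throughout. Submerge the third fully in TP for five minutes as soon as the bath is removed, then give it the blend. Record greening and yield on days one, four and seven, since even soaked algae may need most of a week to catch up. If only the direct group fails, the transfer is at fault. Turn your suspicion on the blend only if the soaked group also fails while the TP controls thrive.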